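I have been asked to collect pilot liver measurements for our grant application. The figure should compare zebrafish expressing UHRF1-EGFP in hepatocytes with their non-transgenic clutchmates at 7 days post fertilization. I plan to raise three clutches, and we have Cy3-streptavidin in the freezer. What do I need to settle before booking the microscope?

I need both colour channels. By day 7 these transgenic livers can lose streptavidin staining while clutchmates keep it, probably because the hepatocytes are shedding specialised functions such as biotin enrichment. Tracing an unstained liver in red would put a false zero in our figure.

Green and red areas are comparable on day 5, but EGFP might skip altered tissue later. I'll check both against differential interference contrast outlines on days 5 and 7. My default will be EGFP for transgenics and Cy3 for clutchmates, with each label named in the legend.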